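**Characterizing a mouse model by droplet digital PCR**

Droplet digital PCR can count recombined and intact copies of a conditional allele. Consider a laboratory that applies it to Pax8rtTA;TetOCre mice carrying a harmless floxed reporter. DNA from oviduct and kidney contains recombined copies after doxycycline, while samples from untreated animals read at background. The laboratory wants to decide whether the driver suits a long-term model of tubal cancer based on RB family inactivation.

A sensitive instrument cannot compensate for an incomplete dissection. Sampling by promoter expression overlooks unexpected Cre activity, and because excision is permanent, a few cells can matter greatly if the mutation makes them divide. With this driver, thymic epithelium recombines in the absence of doxycycline. Disabling the RB family in those cells can produce a thymus large enough to kill by impairing respiration, within a couple of months.

Begin by building the tissue panel from three sources: sites of promoter activity, known sites of leak, and sites vulnerable to the planned mutation. Here the essential organs are oviduct, ovary, and thymus, followed by uterus and kidney.

Next, form two age-matched groups of about six reporter animals. Supply one with doxycycline at 2 mg/mL in drinking water for two weeks, and leave the other unexposed. Take the full panel from both. The unexposed thymus is the decisive specimen, since recombination there cannot be attributed to induction.

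Then measure the right cells. Most thymic DNA comes from thymocytes, so a whole-organ digest can read near background despite substantial epithelial recombination. Sort EpCAM-positive, CD45-negative cells before extraction and calculate:

Recombined fraction = recombined copies / (recombined copies + intact copies)

Alternatively, count the reporter-positive share of keratin-stained cells in sections. Interpret organs individually. The expected pattern is treatment-dependent recombination in oviduct, none in ovarian surface epithelium, and treatment-independent recombination in thymus. The thymic leak has not been widely replicated, and its extent should be established locally.

Finally, follow a positive thymus with a pilot of the cancer genotype, both induced and uninduced, because a harmless reporter causes no overgrowth. Observe respiration and compare thymic mass and histology with Cre-negative littermates up to the intended endpoint. Overgrowth requires earlier endpoints, a separately validated driver such as one based on Ovgp1, or transplantation of organoids recombined in culture. Reducing the inducer cannot prevent an event that occurs without it.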